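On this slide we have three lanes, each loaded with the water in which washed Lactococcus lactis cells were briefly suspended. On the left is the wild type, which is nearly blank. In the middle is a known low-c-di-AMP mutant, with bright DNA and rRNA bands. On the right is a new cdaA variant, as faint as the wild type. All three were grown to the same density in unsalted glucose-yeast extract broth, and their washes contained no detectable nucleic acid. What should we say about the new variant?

We should say that it shows no extra lysis in this assay. When would I distrust a faint lane? I would if the cells had come from GM17, heart infusion or a salted culture, because growing there can protect a fragile mutant through the washes and into the water. But look at the broth used here. It is the one that exposes the weakness, and the middle lane confirms that it did. So take the gel at face value, and record that the variant resembles the wild type under these conditions.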